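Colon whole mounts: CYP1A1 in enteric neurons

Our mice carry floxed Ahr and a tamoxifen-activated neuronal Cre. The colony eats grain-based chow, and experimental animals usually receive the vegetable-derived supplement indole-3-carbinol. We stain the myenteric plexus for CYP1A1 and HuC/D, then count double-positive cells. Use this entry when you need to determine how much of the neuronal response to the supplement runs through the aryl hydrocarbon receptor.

The essential rule is to remove the receptor while the target is low, and supply the inducer afterward. Expression triggered before deletion may persist and make a dependent response look independent.

1. Pilot the diets in control mice. Confirm that purified food lowers neuronal CYP1A1 and that adding the supplement brings it back. Timing and persistence are not established for this target, and the design needs both responses.
2. Rear experimental litters on unsupplemented purified food, recording weights. Simply omitting the supplement from chow is insufficient because plant ingredients also supply receptor ligands.
3. Stain a few animals before proceeding. If the signal is still high, begin withdrawal earlier or extend it. A longer wait after tamoxifen is an unreliable substitute.
4. Give tamoxifen to knockouts and Cre-negative littermates while they remain on that food. Treating both accounts for effects of the drug itself.
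5. Verify deletion in neurons, since cells that escape it can still respond normally.
6. Add the supplement for the period set in the pilot. This restores the control signal and challenges the knockout to make the target afresh. Without it, both genotypes would be dim.
7. Keep some mice of each genotype unsupplemented, and some controls supplemented throughout. The former provide baselines, and the latter show whether recovery is complete. Extend feeding if it is not.
8. Process all groups together with a known positive tissue, so that failed staining cannot pass for lost expression. Count bright and faint neurons separately, because pooling them can hide a drop in intensity.
9. Subtract each genotype's baseline from its supplemented value, which removes expression unrelated to the supplement. Divide the knockout increase by the control increase and subtract the result from one.

Report this fraction as the receptor dependence of induction. It does not establish what sustains expression that is already under way.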